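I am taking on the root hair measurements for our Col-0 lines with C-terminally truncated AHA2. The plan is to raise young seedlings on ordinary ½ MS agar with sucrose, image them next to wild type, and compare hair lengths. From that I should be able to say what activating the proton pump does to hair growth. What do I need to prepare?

The usual approach is a single comparison on standard plates, and its flaw is that these roots change the plates. With only 0.5 g/L MES, their extra proton export acidifies the agar, and their hairs stop early and finish shorter than wild type. I would conclude that activation inhibits hair growth, although on 10 mM MES the same lines have the longer hairs.

So I need every genotype at both buffer concentrations. I'll adjust the two media to pH 5.7 and balance the potassium. I'll fix one seedling age, measure only hairs that are done elongating, and test the genotype-by-buffer interaction with one value per seedling. I also want wild type on a pH series from 5.7 to 5.0, where progressive shortening will show me the effect of acid alone.

An unchanged genotype difference would send me to the microelectrode, to confirm that pH holds at the root surface before I consider other causes. If the difference lessens or turns around, as I expect, I'll keep both media and report its dependence on buffering.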